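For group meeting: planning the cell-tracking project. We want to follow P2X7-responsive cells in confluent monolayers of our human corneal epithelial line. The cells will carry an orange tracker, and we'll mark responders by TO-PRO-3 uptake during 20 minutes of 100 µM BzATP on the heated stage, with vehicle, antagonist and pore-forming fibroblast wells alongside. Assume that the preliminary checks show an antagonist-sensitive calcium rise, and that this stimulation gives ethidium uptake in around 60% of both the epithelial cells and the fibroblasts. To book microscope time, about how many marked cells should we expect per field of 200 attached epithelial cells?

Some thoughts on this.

The easy estimate is 60% of 200, or 120 cells. What has to hold for that? The receptor must open, the dye must enter, and the marked cell must stay visible.

Does the receptor open? The antagonist-sensitive calcium rise says yes. Could the orange tracker hide the signal? That is unlikely, since TO-PRO-3 is far red and nuclear. Could responders detach? Some might, but the same stimulation left plenty to score with ethidium.

So does ethidium entry guarantee TO-PRO-3 entry? Here I hesitate. Ethidium is a singly charged cation of about 314 daltons. TO-PRO-3 is longer, doubly charged and roughly 100 daltons heavier. A fully pore-forming P2X7 response admits dyes of both kinds. A more restricted pathway could pass calcium and ethidium while admitting very little TO-PRO-3.

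Have I any reason to expect restriction here? I think so. P2X7 permeability depends on splice variants, membrane lipids and partner channels. Corneal epithelial cells can express a truncated variant alongside the full receptor, and they use P2X7 for migration and wound repair. That fits signalling with limited pore formation. Doesn't the match with fibroblasts reassure me? Only a little. It shows that equal fractions cross a detection threshold with the easier dye. It does not show equal permeability. The fibroblast wells could light up while epithelial responders stay dark.

I therefore expect close to vehicle background, perhaps 0 to 10 marked cells per field of 200. I hold this as more likely than not, since it is an inference about this line. Before booking the tracking sessions, I would run one short comparison of the two dyes in both cell types. If only the fibroblasts take up TO-PRO-3, I would mark responders with ethidium and switch to a spectrally separate tracker.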